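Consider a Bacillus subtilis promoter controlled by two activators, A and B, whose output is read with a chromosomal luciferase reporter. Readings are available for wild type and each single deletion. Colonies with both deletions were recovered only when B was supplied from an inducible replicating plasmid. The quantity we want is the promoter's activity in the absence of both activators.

The usual approach is to measure the uninduced strain, but that reading includes the effects of the plasmid. As a rough model, write Y = N + f(S − N) + C. Here N is the true double-null activity, S is activity with only A deleted, f is the fraction of B's effect retained through leakage, and C is the shift from antibiotic and plasmid burden. Leakage draws Y toward S, and C can have either sign, so Y cannot identify N.

Losing the plasmid and omitting the drug makes both f and C zero. Is that possible? Recovering a mutant requires the right recombination, survival and sufficient growth to be picked. Failed recovery does not tell us which was lacking, so survival needs its own test.

Therefore, passage without antibiotic or inducer, isolate sensitive clones and verify them by PCR. Equating Y with N also requires that no other mutation contributes. Sequence the parent and the strain before and after curing, and test additional changes by complementation and by separate disruption in the parent. Then read luminescence and growth beside plasmid-free controls without additives. If no reasonably healthy, unsuppressed null emerges, use depletion and measure residual B.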